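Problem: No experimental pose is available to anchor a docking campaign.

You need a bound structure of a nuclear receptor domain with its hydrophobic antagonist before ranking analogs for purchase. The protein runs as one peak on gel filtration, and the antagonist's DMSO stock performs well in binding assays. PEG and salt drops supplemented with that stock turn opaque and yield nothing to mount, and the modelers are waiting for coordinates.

Most people first cut the antagonist concentration. That may clear the drops but leave the pocket partly empty, giving the modelers an unreliable pose. The likely fault is that diluted DMSO cannot keep so much antagonist dissolved. Binding assays usually use far less and can miss this.

Remedy: Keep the dose and replace the solvent. Make a 10 mM stock from powder in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 (all by volume) and 5 mM Tris-HCl pH 8.0. Pipette 0.2 µl into 1 µl receptor plus 1 µl reservoir, and equilibrate normally.

Check: This formulation is not broadly validated, so keep DMSO drops on the same plate. Give each solvent a control without receptor, where cloudiness implicates the antagonist, and one without antagonist, where cloudiness suggests that the receptor cannot tolerate the vehicle or reservoir.

Before docking: Release coordinates only when an omit map supports the antagonist's pose. A crystal can grow with nothing bound, and its pocket may have the wrong shape for ranking analogs.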